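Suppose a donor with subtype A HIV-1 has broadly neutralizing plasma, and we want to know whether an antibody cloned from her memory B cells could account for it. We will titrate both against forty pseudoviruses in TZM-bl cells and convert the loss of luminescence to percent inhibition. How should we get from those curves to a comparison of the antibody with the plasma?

Most people would start by counting viruses with an IC50. Consider what that requires. At concentration c, describe percent inhibition as

I = M × c^h / (K^h + c^h),

where M is the plateau, K the midpoint concentration and h the slope. Solving for a fixed inhibition T gives

c = K × [T / (M − T)]^(1/h).

A solution exists only when M exceeds T. Some HIV-1 antibodies plateau below 50% on most plasma-sensitive viruses, so no dose yields an IC50 there. The equation describes this ceiling without explaining it.

For such curves, set T to 20 across the panel:

IC20 = K × [20 / (M − 20)]^(1/h).

Report M, IC50 and IC80 too. Background crosses a lower threshold more easily, so require an irrelevant antibody to stay below 20% and weak neutralizers to stay narrow.

If antibody and plasma favour the same viruses, IC20 calls will overlap with ID50s beyond 1:100, and Spearman's correlation between IC20 and reciprocal ID50 will be strongly negative. A shared specificity is then likely, so retain the antibody while mapping other targets.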